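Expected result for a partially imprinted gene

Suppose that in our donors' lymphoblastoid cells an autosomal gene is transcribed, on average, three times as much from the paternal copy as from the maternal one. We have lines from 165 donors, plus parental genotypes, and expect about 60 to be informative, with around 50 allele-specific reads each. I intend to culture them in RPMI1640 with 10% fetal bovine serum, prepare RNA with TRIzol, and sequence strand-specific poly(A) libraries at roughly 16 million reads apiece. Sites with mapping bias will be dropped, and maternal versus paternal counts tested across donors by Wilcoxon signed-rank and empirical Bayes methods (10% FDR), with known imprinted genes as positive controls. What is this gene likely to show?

A threefold paternal excess means that 3/(3 + 1), or 75%, of the gene's transcripts come from the paternal copy. With 50 allele-specific reads, a typical informative donor should give about 37 or 38 paternal reads and 12 or 13 maternal ones. Sampling alone gives a standard deviation of roughly 6 percentage points, so most donors would fall between about 63% and 87% paternal, with biological variation widening that range.

Lymphoblastoid lines can become dominated by a few clones, which raises the question of whether random single-allele expression could imitate or obscure this pattern. To imitate it, the random choice would have to favour the same parent across unrelated donors, whereas it is equally likely to favour either. Clonality could therefore make individual lines look extreme, but it would add scatter without a consistent direction. Even if the standard deviation between donors reached 20 percentage points, the standard error across 60 donors would be only about 2.6 points, against a 25-point departure from equal expression. It would not change the conclusion.

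The signed-rank test will therefore see paternal counts exceeding maternal counts in the great majority of donors, giving a very small P value. The empirical Bayes analysis, drawing on roughly 3,000 informative reads, should agree. Fully imprinted positive controls expressed in these cells should lie close to 100% from one parent, while ordinary biallelic genes should centre on 50%.

The gene should be called as significantly paternally biased, comfortably passing the 10% FDR threshold. Expect about 75% paternal and 25% maternal reads overall, which is partial imprinting with the maternal copy still clearly expressed.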